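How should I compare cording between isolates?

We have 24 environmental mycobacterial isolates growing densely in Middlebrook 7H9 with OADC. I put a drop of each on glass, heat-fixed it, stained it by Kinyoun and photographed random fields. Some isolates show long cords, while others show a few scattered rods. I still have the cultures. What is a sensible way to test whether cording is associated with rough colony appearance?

Remake the slides before testing anything. Much of a heat-fixed broth smear comes off during staining, even with albumin in the medium. Your scattered rods may be the remnants of a smear that once held cords, so you could be classifying isolates by what happened to stick.

Air-dry 30–50 µL spread 1 cm wide, and fix for 2 hours at 65°C. Before staining, irradiate the bare smear with UV-C, either for 10 minutes in a crosslinker at roughly 3.5 mW/cm² or for 4 hours or more under a closed cabinet's germicidal lamp. This makes the albumin from your OADC hold the cells down. Do not assume it kills them.

Check your lamp with a triplicate time series against paper-shielded slides, counting bacilli in 100 fields at 1,000×. Use the briefest exposure that retains abundant, clearly stained cells, because UV can reduce acid-fastness. Include sterile broth to learn what the extra retained debris looks like.

Then score cording blind to colony type and apply Fisher's exact test, treating each isolate as one observation.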